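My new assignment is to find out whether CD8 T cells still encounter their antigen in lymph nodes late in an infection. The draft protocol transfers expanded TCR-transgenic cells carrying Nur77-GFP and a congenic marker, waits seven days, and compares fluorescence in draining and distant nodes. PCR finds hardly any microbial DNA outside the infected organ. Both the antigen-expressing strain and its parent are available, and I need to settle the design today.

Two things could give me a false negative. Distant nodes can be as positive as draining ones despite that PCR result, so I need time-matched mice infected with the parent strain. Also, GFP this late can be indistinguishable between infections even when antigen drives several times more cells through extensive division.

I will therefore load a division dye after expansion and measure F = 100 × fully diluted donors / all donors. If F is consistently higher with antigen than in the same nodes of parental controls, I will call recognition.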